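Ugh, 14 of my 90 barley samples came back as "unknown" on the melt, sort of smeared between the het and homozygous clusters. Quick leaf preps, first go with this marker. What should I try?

My best bet is uneven salt and inhibitor carryover from the quick preps, so try diluting them first.

1. Rerun the 14 at 1:5 and 1:20 in water, in duplicate, alongside a few clear samples of each genotype diluted the same way. Spin the lysates first and avoid the debris. If they join the clusters, make that dilution routine.
2. Check the original amplification curves while that runs. A Cq above about 30, or a low plateau, makes melts unreliable. Tenfold dilution should add about 3.3 cycles, so a much smaller delay means inhibition. If late samples just fade away, re-extract for more DNA.
3. If amplification looks good, check for extra melt peaks or gel bands. For nonspecific products, try an annealing gradient of about 58 to 66 °C, and check the primers against the barley genome for paralogues.
4. If the same samples stay intermediate, re-extract three or four from single leaves by CTAB or column, which also tests for mixed tissue. Any that remain odd may have a second SNP between or under the primers. A primer mismatch, sometimes even at the 5′ end, can make one allele amplify poorly and pull a het towards a homozygous cluster. Sequence them and a clear het using outside primers, since your usual ones overwrite their binding sites. Then redesign to 50 to 100 bp around your target with both primers clear of variants, or switch to KASP with the same precaution.

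Before pipetting anything, try resetting the normalisation windows to flat regions just either side of the melt. That sometimes rescues several calls for free, but don't force the rest by hand.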